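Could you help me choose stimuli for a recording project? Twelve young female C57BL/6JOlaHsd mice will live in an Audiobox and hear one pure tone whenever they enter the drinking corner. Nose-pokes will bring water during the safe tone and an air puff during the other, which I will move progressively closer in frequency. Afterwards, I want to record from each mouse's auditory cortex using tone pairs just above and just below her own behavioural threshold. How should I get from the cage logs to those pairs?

Each line in your logs will arise because a mouse chose to enter the corner, and any entry without a poke will look like a decision to withhold. Yet roughly a third of safe visits have no poke even before puffs begin. Most of these are very brief, and many are probably not attempts to drink. Counting them gives more false alarms, lower d′ and higher thresholds than excluding them, so your scoring will affect which tones you play to the cortex.

1. Plot visit durations, preferably from the days before conditioning, and look for a sharp peak of brief, pokeless visits. If brief visits are essentially absent, score everything.
2. Otherwise, fix a cutoff from that peak before calculating any d′. For a peak at 1 s, start with 1 s.
3. Make a second dataset without any visits at or below the cutoff, whichever tone played and whether or not the mouse poked.
4. In both datasets, calculate d′ = z(H) − z(F) for each mouse and frequency difference. H is the pokeless fraction of punished-tone visits, F is the pokeless fraction of safe visits, and z is the inverse cumulative normal. Expect exclusion to lower F much more than H.
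5. Read off thresholds at the same d′ criterion, and repeat with neighbouring cutoffs.
6. Compare each mouse's pre-conditioning share of brief pokeless visits with her share for each tone at each difficulty. A steady share supports filtering. An excess with the punished tone suggests that you are discarding real hits. A rise with the safe tone suggests that you are discarding real false alarms, which can inflate d′.

Some quick exits are probably real avoidance, so the filtered threshold is not necessarily the more accurate. Report both, with the excluded share for each tone. For each mouse, record with one separation below both estimates, one above both and one between them.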